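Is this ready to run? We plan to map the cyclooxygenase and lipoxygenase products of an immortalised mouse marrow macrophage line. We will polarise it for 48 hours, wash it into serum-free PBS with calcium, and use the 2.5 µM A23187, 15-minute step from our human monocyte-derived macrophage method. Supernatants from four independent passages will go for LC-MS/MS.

Serum lipids are the usual concern, but your wash into serum-free buffer deals with those. What holds me back is a fixed challenge, validated on one target, being used to judge another. Anything with a higher response threshold then gets scored as absent. Proteasome researchers meet this when an inhibitor dose chosen for one subtype only partly blocks another, so that the targeted subunit's contribution reads low.

If your line is harder to activate than human cells, your map will omit products that it can make. I can only suspect that for a line, but in polarised primary mouse marrow macrophages, ionophore can yield substantially less than sterile-filtered *Staphylococcus aureus*-conditioned medium. Results from different groups disagree, so run a pilot before committing.

Set your current treatment beside ready-made conditioned medium at 1% v/v for 3 hours at 37 °C. Give each its own vehicle, with 1% uninoculated broth for the medium, and include a cell-free blank. Divide protein-normalised amounts by vehicle values for each product class. If conditioned medium induces more without killing the cells, make it your stimulus.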